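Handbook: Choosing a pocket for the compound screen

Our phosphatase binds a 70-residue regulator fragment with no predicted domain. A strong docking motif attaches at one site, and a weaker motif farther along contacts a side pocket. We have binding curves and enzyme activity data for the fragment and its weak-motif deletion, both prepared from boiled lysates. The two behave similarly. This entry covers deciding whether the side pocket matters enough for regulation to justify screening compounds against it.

1. Postpone the decision. Boiling may destroy local structure that lets both motifs bind together. The docking motif would still attach, making an important pocket look dispensable.

2. Remake both fragments and a docking-motif mutant natively. Lyse cold with lysozyme and exclude heat, urea and guanidine through storage, since lost structure may never return. This step matters most.

3. Confirm intact masses, because a clipped motif can mimic heat damage.

4. Measure overall affinities without washes, which exaggerate differences in dissociation rate.

5. Compete old and new fragments against a fluorescent side-pocket probe, because overall affinity can conceal an empty pocket. Measure the probe's Kd and obtain bound probe B by polarization. With total enzyme P, probe L and fragment C, calculate R = Kd × B/(L − B), X = P − B − R, and Kc = R × (C − X)/X. A competition constant Kc near the fragment's overall dissociation constant supports joint binding.

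6. Repeat the activity assays with native material and judge the pocket on those. Evidence for this kind of damage comes from one protein pair, so let step 5 show whether ours suffers it.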